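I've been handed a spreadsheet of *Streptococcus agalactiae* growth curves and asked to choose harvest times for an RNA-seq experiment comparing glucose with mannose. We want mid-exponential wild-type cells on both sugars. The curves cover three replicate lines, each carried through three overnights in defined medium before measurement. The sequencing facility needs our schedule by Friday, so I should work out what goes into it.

I could read the midpoints off these curves, but those three overnights bother me. That is long enough for defined medium to enrich mutants of FabT, the repressor of fatty acid synthesis. I might be timing a mixed population, and copying the preparation could put a transcriptional regulator mutation into our expression data.

I'll base the schedule on a new pilot. Three colonies will each get one night in Todd Hewitt, then fresh broth up to OD600 0.4. After saving pellets, I'll wash twice with sugarless defined medium and seed both sugars at 0.05. I'll disregard the first doubling or two and choose a harvest density within the log-linear stretch. If that is 0.4, exposure comes to only log2(0.4/0.05) = 3 generations.

I don't know that our strain and recipe select these mutants, since the evidence covers very few conditions. So I need bulk *fabT* traces from inoculum and harvest, in the pilot and the real run. Double peaks or overlapping sequence will put a sample on hold before library preparation. A clean read will only tell me that no single variant exceeds about 15–20%.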